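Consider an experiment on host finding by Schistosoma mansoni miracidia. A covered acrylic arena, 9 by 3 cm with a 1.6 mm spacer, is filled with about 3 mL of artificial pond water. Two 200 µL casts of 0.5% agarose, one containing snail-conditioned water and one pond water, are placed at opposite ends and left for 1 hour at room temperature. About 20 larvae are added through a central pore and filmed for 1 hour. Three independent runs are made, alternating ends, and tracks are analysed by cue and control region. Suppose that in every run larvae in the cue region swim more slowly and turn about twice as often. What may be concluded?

The obvious reading is that something released from the snail-conditioned agarose makes miracidia slow down and turn more often. The control end has the same agarose without the cue, and alternating the ends separates the cue from fixed differences in light, temperature or arena shape.

The cue is invisible, however, so one might wonder whether it spreads a different distance in each run, leaving some tracks assigned to the wrong region. To undo the result, that would have to create a consistent difference where none exists.

A small molecule diffuses roughly 2 to 4 mm in one to two hours, and a large glycoprotein less. Adding the larvae may stir it somewhat further, but the covered, shallow chamber limits flow, and the casts are several centimetres apart. Geometry and timing are also the same in each run. Variation should therefore affect mainly the edge of the cue region, leaving the far end essentially free of cue.

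The direction of the error matters too. If the cue falls short of the drawn boundary, unexposed larvae are counted as exposed. If it spreads as far as the control region, exposed larvae are counted as controls. Both make the regions look more alike. Neither would produce slower swimming and doubled turning that follow the cue from one end to the other in all three runs.

The straightforward reading holds. Snail-conditioned water contains a diffusible cue that reduces the swimming speed of miracidia and roughly doubles their turning under these conditions, with the three runs serving as the independent replicates. This is a chemokinetic response, meaning a change in speed and turning rather than demonstrated steering up a gradient, and it would tend to keep larvae near a potential host.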